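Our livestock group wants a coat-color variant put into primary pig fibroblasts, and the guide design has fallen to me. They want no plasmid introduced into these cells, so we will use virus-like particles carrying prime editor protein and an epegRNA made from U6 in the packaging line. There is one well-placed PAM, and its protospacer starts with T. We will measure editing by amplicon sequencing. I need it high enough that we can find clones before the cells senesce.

My reflex is to tack on a G, but these fibroblasts get just one short pulse of editor. A 21-base spacer probably loads less well, and at a sensitive target I could forfeit two-thirds or more of my edits. I will order the native 20 bases, T included, plus a version with G in place of that T, and make sure the overhang adds no base. Evidence across targets is sparse, so I will test both against the lengthened guide at equal, nonsaturating particle doses and keep whichever edits best.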